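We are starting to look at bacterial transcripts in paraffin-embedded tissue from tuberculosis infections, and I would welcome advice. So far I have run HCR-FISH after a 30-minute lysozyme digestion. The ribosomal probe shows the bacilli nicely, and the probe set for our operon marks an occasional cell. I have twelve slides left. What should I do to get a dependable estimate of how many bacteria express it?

Most people would first increase the lysozyme, but capsule and mycolic acids shield its target. Enough probe enters to show rRNA, while rare messages probably escape detection.

Peel those coverings away first, keeping RNases inhibited. Use amylase/pullulanase, SDS, proteinase K, achromopeptidase and brief acid in succession. Next, incubate for 2 hours at 37°C with recombinant mycolate esterases (1.5 mg/mL lysin B, 1 mg/mL trehalose dimycolate hydrolase). Finish with lysozyme and then 95°C retrieval.

Labs report uneven results, so spend two slides comparing this with your preparation on a reliably expressed mRNA.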